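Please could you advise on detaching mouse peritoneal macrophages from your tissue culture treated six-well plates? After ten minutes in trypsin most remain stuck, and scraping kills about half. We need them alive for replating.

Try cold EDTA, as macrophage attachment is largely resistant to trypsin. Rinse twice with calcium- and magnesium-free PBS, add 2 ml per well of ice-cold PBS with 5 to 10 mM EDTA, and leave on ice for 15 to 20 minutes. Pipette across the surface, collect into complete medium and spin at 300 g for five minutes.

If many remain, use 1 ml Accutase for 15 to 30 minutes at 37°C, then ease off the rounded cells with a soft cell lifter. Count viable cells and rest them overnight after replating.

Recovery from tissue culture treated plastic is often incomplete, so next time use non-treated dishes, or temperature-responsive plates for the gentlest release. Where possible, seed directly into the final assay plate.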